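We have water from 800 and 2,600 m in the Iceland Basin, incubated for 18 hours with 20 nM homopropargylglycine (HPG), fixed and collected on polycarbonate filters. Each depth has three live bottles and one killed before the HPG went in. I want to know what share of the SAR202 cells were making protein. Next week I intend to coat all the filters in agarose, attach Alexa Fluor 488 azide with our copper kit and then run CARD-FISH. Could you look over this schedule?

Postpone the agarose and change the dye. Your cells will be faint, embedding before clicking roughly doubles background, and standard azide can miss half of those that picolyl azide reveals.

Incubate bare wedges, including killed controls, in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, dark, at room temperature. Wash three times in 20 ml of ultrapure water and dry for 10 minutes at 37 °C. Only then embed in 0.1% low-melting agarose, permeabilise and hybridise.

Dry each wedge face down on a slide thinly coated with 3% gelatine and peel it off, which cuts background about threefold. Check recovery against initial counts.

Image at least 800 DAPI-stained cells per replicate at one unsaturated exposure, starting near two seconds. Score probe-positive cells with coincident DAPI and HPG signals, using a threshold that leaves under 2% of killed cells positive.

The combination with CARD-FISH is unvalidated, so check cell and signal retention on spare wedges first. Even then, 2,600 m may be undercounted.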